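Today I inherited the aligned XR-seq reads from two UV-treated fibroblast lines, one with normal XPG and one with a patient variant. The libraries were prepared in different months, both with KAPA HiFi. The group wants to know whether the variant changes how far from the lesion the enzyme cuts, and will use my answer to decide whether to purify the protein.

The natural first move is to compare average lesion-to-end distances. But poorer ligation in one batch could mimic closer cutting. KAPA HiFi can prime within adapterless fragments wherever they resemble the adapter's beginning, and trimming erases that stretch.

So I'll look up each read's next three genomic bases, strand-aware, and tabulate matches to the adapter's opening triplet by length and library. If short reads match well above chance, I'll drop all matching reads from both lines, whatever their length. I can't reconstruct their real ends. Only then will I compare distances.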